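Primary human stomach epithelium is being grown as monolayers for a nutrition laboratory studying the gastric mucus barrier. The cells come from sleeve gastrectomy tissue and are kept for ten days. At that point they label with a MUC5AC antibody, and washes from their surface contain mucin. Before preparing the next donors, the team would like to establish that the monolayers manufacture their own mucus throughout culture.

Track MUC5AC mRNA, full-size protein, cellular mucin and released mucin at days 5 and 10, and save each donor's freshly isolated cells as the benchmark.

The reason follows from how the signals arise. Suppose cells arrive holding a store S₀, make no more, and release a fraction at rate k. Then the store is S(t) = S₀e^(−kt), and release is kS(t). Staining reports the first quantity and washes report the second. Both are positive although production is zero, so they may remain detectable with the transcript gone and intact mucin scarce.

This simple model predicts that both decline while their ratio stays at k. Therefore, compare each across time, per cell protein, with equally timed collections.

Replenishment would require transcript and yield large protein. Calculate the surviving transcript fraction as 2^−(ΔCq cultured − ΔCq fresh), where ΔCq is target minus mean stable-reference Cq and amplification is near 100% efficient. On reduced blots, measure the high-molecular-weight smear per microgram, ignoring small bands.

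Conclude that manufacture continues only if all four readings hold up. This reasoning extends sparse conjunctival evidence, so establish gastric limits with pilot donors.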